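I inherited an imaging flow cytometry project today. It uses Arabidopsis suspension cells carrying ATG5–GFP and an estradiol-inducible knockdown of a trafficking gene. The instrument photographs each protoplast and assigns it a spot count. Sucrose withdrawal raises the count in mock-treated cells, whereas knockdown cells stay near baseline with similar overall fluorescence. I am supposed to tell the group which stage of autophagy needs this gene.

What does a zero count mean physically? The software found no patch sufficiently brighter than its background. Soluble ATG5 would score zero, but so would ATG5 spread over many minute membranes, even if more were bound than usual. Acquiring more cells cannot separate those cases. I need a membrane fraction and a separate lipidation measurement, or I may blame too early a step.

I will prepare fed, starved mock and starved knockdown samples exactly as for the cytometer, including protoplasting. I will take cells for both assays about 30 minutes into starvation, before turnover erodes ATG8–PE.

Lysis has to be cold, in sucrose buffer with no detergent. After two 15-minute clearing spins at 1,600 × g, I will set aside some lysate and collect membranes for 20 minutes at 137,000 × g. Lysate, supernatant and pellet all get blotted for ATG12–ATG5 and ATG18. UGPase will track soluble material and PIP2;7 membranes, provided the knockdown leaves that marker steady. My number for each run is the knockdown pellet's target/PIP2;7 ratio over the mock pellet's.

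For ATG8, I need a 13% gel with 6 M urea and atg5 null material to show which band is ATG8–PE. A time course with and without concanamycin A should help me tell slower production from faster destruction.

If the early proteins leave the pellet while totals hold, I can argue for defective recruitment or retention. If they stay or rise and ATG8–PE drops, the gene probably acts after binding, at or before lipidation. If neither drops, I will suspect assembly, without assuming initiation is normal.

Aggregates also sediment, so I will add a flotation control. Locating the protein on phagophores would take immunoelectron microscopy. For now, my slide will say only that the knockdown prevents detectable spots.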